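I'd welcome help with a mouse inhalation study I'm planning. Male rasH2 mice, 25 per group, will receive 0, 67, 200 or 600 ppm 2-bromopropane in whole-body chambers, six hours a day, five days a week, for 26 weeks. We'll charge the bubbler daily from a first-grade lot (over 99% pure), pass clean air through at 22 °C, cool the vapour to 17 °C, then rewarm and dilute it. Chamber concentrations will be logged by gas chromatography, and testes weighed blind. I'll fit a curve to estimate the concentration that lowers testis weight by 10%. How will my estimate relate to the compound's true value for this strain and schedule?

Attributing the effect to 2-bromopropane requires that nothing else in the vapour contributes appreciably. At over 99% purity, impurities of similar volatility would total at most roughly 6 ppm in the top chamber and 0.7 ppm in the lowest. Since 2-bromopropane is itself a testicular toxicant, a contaminant would need to be tens of times more potent to shift the estimate materially. Plausible ones, such as isopropanol and 1-bromopropane, are not. Heavier impurities tend to remain in the bubbler, and daily charging limits their accumulation.

Decomposition could yield propene, isopropanol or hydrogen bromide, but it is slow at 22 °C in a normally stored lot, and each charge is aerated for only hours. Traces of these would not plausibly shrink testes.

Cooling to 17 °C condenses some vapour, which might seem to lower the dose. That step, however, sets a steady saturated concentration, and rewarming prevents further condensation. With a boiling point near 59 °C, the compound's saturation level is hundreds of times the highest target, and gas chromatography measures what actually reaches the chambers.

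The estimate should therefore approximate the true concentration that lowers testis weight by 10% for this strain and schedule, with no material bias in either direction from the chemical or its delivery. The curve should be fitted to measured chamber concentrations and absolute testis weights. It will be best constrained if the 10% point falls within the tested range, and more dependent on the model if 67 ppm already causes a much larger loss.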